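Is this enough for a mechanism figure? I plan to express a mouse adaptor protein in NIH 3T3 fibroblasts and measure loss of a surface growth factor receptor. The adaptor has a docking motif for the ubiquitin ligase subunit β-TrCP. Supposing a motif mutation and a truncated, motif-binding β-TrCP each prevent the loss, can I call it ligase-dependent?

Best answer: People usually count those as two proofs, but both test only the motif. Both block HIV-1 Vpu's antagonism of tetherin in CD4-expressing 293T cells, where β-TrCP siRNA doesn't. Yet deleting both β-TrCP genes in 293FT cells leaves roughly mutant-level activity. Labs' findings vary, and if your adaptor behaves similarly, siRNA could mislead you too.

Check your fibroblasts by knocking out both genes, adding β-TrCP back, and comparing wild-type adaptor with mutant throughout. Claim dependence if wild type drops to the mutant's level and recovers with add-back. Meanwhile, write "requires an intact motif."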